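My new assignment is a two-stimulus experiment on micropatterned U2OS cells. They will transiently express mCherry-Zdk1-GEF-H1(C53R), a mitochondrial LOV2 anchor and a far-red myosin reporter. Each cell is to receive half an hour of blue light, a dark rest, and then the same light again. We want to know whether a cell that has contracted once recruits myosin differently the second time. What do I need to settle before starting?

I am assuming that the rest really is a rest. LOV2 reverts quickly in darkness, but that doesn't guarantee that GEF-H1 gets back onto mitochondria. If it stays out, the second exposure has less to release, and I could mistake a weak response for adaptation.

I'll use NTOM20-CCL-moxBFP-CCL-LOV2. Plain TOM20-LOV2 has a reputation for aggregates and poor recapture, though that rests on anecdote. Even my choice will leave about half the cells without recapture after this much light, so I should image twice as many patterns as I need.

The essential thing is an mCherry trace for every cell. I'll record it by epifluorescence, in cytosol away from the nucleus and mitochondrial clusters, and allow about 33 minutes of darkness. I need to see a rise, then a fall toward baseline with mitochondrial labeling restored, all before the second exposure. In those cells I'll also check whether myosin subsides as the cargo falls.

I will compare first and second responses only in cells that reset their cargo, and put the number excluded in the figure legend.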